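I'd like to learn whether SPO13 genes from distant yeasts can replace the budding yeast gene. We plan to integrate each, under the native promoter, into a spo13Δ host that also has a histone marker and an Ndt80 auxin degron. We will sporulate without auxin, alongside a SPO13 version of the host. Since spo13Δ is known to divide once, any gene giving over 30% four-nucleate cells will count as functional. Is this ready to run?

Plasmid loss often spoils complementation tests, but integrating the genes removes that concern.

Your pass mark, however, borrows its baseline from other strains, while your host contains an engineered regulator of the very process you score. Such engineering can leave a cell short of protein with no inducer present. An intact system may cope, and a mutant may respond quite differently, so a healthy positive control cannot vouch for the baseline.

In your host that regulator is Ndt80. An uninduced degron can reduce it some tenfold, even in cells lacking the auxin receptor TIR1. Cells with SPO13 remain nearly normal, but roughly half of spo13Δ cells can go through two divisions. A completely inactive foreign gene could clear your threshold, and you would report conserved function where there is none. Using one host throughout would simply expose every candidate to that mistake.

Hold off until you have tested the tag as a suppressor in its own right. Integrate empty vector into tagged and untagged spo13Δ hosts, and score them beside both SPO13 controls. Compare Ndt80 at equivalent meiotic stages without auxin, probing for the protein itself, because a tag antibody cannot see the untagged form. Then assay the foreign genes in both hosts, in independent cultures, subtracting each host's own empty-vector value. Call a gene a functional replacement only if it restores the second division with untagged Ndt80. If it helps only in the tagged host, report that the effect requires both changes.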